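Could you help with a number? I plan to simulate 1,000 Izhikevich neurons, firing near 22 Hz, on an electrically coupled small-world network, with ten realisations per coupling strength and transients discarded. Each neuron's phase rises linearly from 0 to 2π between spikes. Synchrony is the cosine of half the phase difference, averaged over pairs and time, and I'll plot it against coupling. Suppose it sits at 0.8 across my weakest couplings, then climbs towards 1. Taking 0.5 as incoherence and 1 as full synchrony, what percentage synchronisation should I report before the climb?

The tempting calculation is (0.8 − 0.5)/(1 − 0.5) = 60%. If that proved wrong despite ten agreeing realisations, I would suspect the baseline, which every run shares. So what does this measure give for independent, uniformly distributed phases?

An incoherent value of 0.5 belongs to the squared cosine of half the difference, and you describe the unsquared cosine. Subtracting phases that each lie between 0 and 2π gives an average of 4/π², about 0.405. Wrapping the difference into −π to π, or taking the absolute cosine, gives 2/π, about 0.637. Your 0.8 would then rescale to about 66% or 45%, respectively, so the convention matters considerably.

I also wonder why the plateau is so high, since none of those baselines reaches 0.8. Linear interpolation makes each neuron's phase uniform over time, so spike shape cannot explain it. Similar neurons started together could stay aligned without any coupling, however, and discarding transients would not remove that. Differing firing rates or independent noise would erase this memory, but I can't tell whether you have either.

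I would not report 60%, because 0.5 is not the incoherent value of your stated measure. Report S = 0.8 for now, and calculate the baseline, S₀, by passing independently time-shifted spike trains through the same code. Then use 100 × (0.8 − S₀)/(1 − S₀), expecting about 66% for raw differences or 45% for wrapped ones. Before attributing that excess to coupling, check that it disappears at zero coupling with randomised starting phases.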